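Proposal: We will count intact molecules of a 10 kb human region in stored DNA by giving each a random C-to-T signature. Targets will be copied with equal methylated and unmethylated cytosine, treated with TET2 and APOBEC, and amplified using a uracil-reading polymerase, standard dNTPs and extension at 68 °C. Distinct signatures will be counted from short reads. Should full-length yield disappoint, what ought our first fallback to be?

Review: The count depends on a long molecule remaining easy to copy after much of its sequence has been altered. That can't be taken for granted. Long, heavily converted templates sometimes give almost nothing under routine conditions, although they are present and correctly marked. The mechanism is unknown.

In your assay, a molecule that doesn't amplify goes uncounted. The error would therefore be downward, and you could declare well-preserved DNA degraded.

The tempting fallback is cooler extension, because the converted DNA is AT-rich. Don't assume that this will substitute for the known remedy, which is to supply 5-methyl-dCTP in the PCR after conversion, as you already do when creating the signatures. It can make otherwise failing 10 kb templates amplify efficiently, and it leaves the signatures unchanged. It might stabilise the duplex, but that is conjecture, and the evidence is qualitative and limited to one region.

I would write it into the first pilot. Use 100 µM 5-methyl-dCTP and 100 µM dCTP, with 200 µM each of dATP, dGTP and dTTP, in an enzyme that accepts the analogue. Run your standard reaction alongside. If yield remains poor, vary the methylated fraction first, and only then the extension temperature.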